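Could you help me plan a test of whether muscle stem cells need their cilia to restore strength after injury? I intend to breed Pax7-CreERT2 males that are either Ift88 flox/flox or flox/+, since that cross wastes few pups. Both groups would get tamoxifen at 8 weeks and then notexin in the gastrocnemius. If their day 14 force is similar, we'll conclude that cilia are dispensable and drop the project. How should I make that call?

Add tamoxifen-treated, Cre-positive +/+ littermates, and base the call on them. In the mice you describe, losing a single Ift88 copy already reduces stem cell ciliation and strength recovery to intermediate levels. Your present comparison would capture only part of the knockout deficit, so you could abandon the project over a real effect that looked small.

Switch to flox/+ parents on both sides and keep all three Cre-positive genotypes apart. From at least four mice of each, stain uninjured myofibers for PAX7 and detyrosinated tubulin, score cilia blind, and compare values per mouse. A clear drop from +/+ to flox/flox tells you the deletion worked. Then measure tetanic force on days 7 and 14, dividing by each animal's force before injury.

Poorer recovery in knockouts will show that the stem cells need Ift88 for full early recovery, which supports a role for cilia. Don't treat the heterozygotes as proof, since nobody yet knows whether their partial cilia loss is what weakens them. Decide the project's future on flox/flox versus +/+.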